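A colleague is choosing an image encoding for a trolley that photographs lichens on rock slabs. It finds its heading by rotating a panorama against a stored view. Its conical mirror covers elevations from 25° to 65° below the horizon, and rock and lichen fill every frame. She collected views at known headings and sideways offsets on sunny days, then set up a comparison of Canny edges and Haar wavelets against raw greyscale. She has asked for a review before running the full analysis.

Raw greyscale is the right baseline for these images. It becomes unfair when a panorama includes bright sky, because the strong contrast along the skyline can dominate pixel differences, while edges and wavelet details discard uniform sky automatically. Her mirror sees nothing higher than 25° below the horizon, and even a 10° tilt leaves it looking at the ground. There is no sky to remove, so she should proceed with the comparison she has set up.

1. Convert stored and displaced views to greyscale, and prepare each encoding at 0.5, 1, 2 and 4°/px. Start the wavelet analysis with the magnitudes of first-level vertical Haar details, and also try horizontal details at the coarser settings.
2. Rotate each displaced view through a full circle. At each rotation, sum its absolute differences from the stored view, and take the rotation with the smallest sum as the estimated heading.
3. Score an estimate as a failure if it lies more than 22.5° from the true heading. For each encoding and resolution, report the sideways distance at which 10% of locations fail.
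4. Recalculate with other error thresholds to see whether the order of the encodings holds.
5. Repeat with 5° and 10° of pitch and roll, since the slabs may be uneven, and with an object blocking part of the view.

If edges or wavelets tolerate more displacement than raw greyscale, she can report that as an improvement over pixel intensities under the conditions tested. If they do not, plain pixels are a sensible choice for the trolley.

She should state the resolution and tilt with each ranking, because either can change the winner. Her conclusion will cover heading recovery against a known reference view. Following a whole route across the rock would need its own test.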